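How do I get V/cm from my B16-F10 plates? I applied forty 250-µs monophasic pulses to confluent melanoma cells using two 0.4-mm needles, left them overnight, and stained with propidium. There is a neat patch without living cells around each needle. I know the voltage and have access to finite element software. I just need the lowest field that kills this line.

Best answer: Most people would simulate the needles and read off the field at the patch edge. Here, both inputs are doubtful. Your long pulses can cover that thin cathode in bubbles, changing the field unpredictably even at the anode. Overnight, dead cells can float off and survivors fill in, pushing the apparent threshold upward.

Rerun it with a thicker cathode. Try 1.2 mm against a 0.5-mm anode, with centers 2.2 mm apart. Use well-buffered medium, aim for an edge 0.3–1 mm from the electrode, and stain 2–4 hours later.

Model the real geometry at 1 V. Measure from the anode center to the edge, square to the line between electrodes, and multiply your voltage by the modeled field per volt there, 5 µm off the bottom.

Not every lab finds the same behavior, and evidence for the bubble fix is thin. Look for gas yourself, and stain spare wells through 24 hours to find the largest lesion after resealing. Also check heating and whether the answer survives a voltage change.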